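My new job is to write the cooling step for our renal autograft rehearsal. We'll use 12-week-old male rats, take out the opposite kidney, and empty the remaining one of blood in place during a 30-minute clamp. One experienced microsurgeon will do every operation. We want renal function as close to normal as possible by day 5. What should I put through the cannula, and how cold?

Most people would worry about variation between operators, but we have only one.

I'm more interested in the fact that my coolant will also be the cells' entire surroundings until flow returns. Cold slows energy use, but it also slows the pumps that keep salt out, so whether it helps can depend on what is waiting outside the membrane.

If I reached for saline, that would be plenty of sodium and no buffer, a probable recipe for swelling and cytoskeletal damage. I could lose the day 5 recovery that we want, and conclude that half an hour is simply too long.

Yet half an hour of warm, blood-filled ischemia is mild in these rats. They should be improving by day 3, while adding cold saline can make the injury both deeper and more persistent. I can't tune that away by choosing 15 °C over 4 °C, because saline does similar damage at both. With histidine-tryptophan-ketoglutarate (HTK) preservation solution there is less injury, and colder is better.

I'll write down HTK at 4 °C. Not every lab sees the same thing, so our first series will cross both fluids with both temperatures, beside shams and unflushed clamps with and without vessel repair. I'll follow creatinine and urea from baseline through days 1, 3 and 5, and settle the protocol once I've compared those with necrosis scores.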